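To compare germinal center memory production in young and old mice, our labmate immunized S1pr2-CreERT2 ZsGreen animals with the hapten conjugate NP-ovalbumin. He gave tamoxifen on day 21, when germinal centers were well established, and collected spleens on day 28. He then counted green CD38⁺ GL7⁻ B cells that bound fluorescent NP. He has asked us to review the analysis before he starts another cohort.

Neither the late pulse nor the bait establishes ancestry. Even weeks into a response, this Cre marks activated cells that bypass germinal centers, and they may supply around half of green memory. Protein bait can actually enrich them, although haptens may behave differently. An apparent age effect could thus arise in either pathway.

The next cohort should also carry Vav-tTA and Col1a1-tetO-H2B-mCherry, which reveal proliferation through loss of red fluorescence. He should give 2 mg doxycycline intraperitoneally on day 18 and continue it for six days in drinking water at 1 g/L with 5% sucrose. Tamoxifen and harvest can stay on schedule. He should then count mCherry-low green memory without bait, drawing each mouse's boundary between its follicular and germinal center cells. That fraction is mostly germinal center progeny.

Experience elsewhere is inconsistent, and heavy extrafollicular division blurs the split, so he should confirm at both ages that bright memory is unswitched and less mutated.

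If aging a new line is impractical, he can count IgM⁻ IgD⁻ labeled memory, missing about half the target and drawing conclusions only about switched cells.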